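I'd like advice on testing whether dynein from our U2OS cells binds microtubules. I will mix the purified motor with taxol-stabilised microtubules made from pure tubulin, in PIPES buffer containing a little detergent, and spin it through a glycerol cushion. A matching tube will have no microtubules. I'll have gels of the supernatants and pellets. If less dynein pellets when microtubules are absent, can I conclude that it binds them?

Yes, the standard reading applies. Dynein becomes misleading when U2OS cells are treated with nocodazole and extracted on the dish. There it increases in the residue while tubulin falls, probably because it relocates to the nuclear envelope. Your tubes contain purified proteins, so there is no envelope or other cell structure to retain it.

Go ahead with ordinary co-sedimentation:

1. Pre-spin the dynein to remove aggregates.
2. Put equal amounts into tubes with and without microtubules, matching the buffer, taxol and nucleotide conditions.
3. Incubate and spin at room temperature to keep the polymer intact.
4. Run equivalent proportions of each supernatant and pellet, and confirm that the microtubules sedimented.
5. Calculate the fraction of dynein pelleted as pellet divided by pellet plus supernatant, then subtract the fraction pelleted without microtubules.

That subtraction accounts for motor that sediments by itself, and you need no cell imaging to interpret it. If dynein reproducibly pellets above the control, report that it binds microtubules.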